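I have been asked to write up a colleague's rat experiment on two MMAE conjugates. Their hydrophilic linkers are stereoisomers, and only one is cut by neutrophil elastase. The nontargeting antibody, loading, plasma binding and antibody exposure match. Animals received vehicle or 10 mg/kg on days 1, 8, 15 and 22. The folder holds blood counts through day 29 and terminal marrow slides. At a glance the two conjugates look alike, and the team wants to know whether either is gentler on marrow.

A hasty write-up would turn "they look alike" into "they are identical" without showing the uncertainty, so I need proper estimates first.

Is there any deeper reason to distrust a null result? There would be if these counts came from the week after a lone injection. That window seems mostly to report hydrophobicity, which these linkers share, while harm related to protease cleavage appears to build over successive doses. I would then ask for four weekly injections and a late readout.

But these animals were dosed on days 1, 8, 15 and 22 and followed to day 29. Cumulative injury has had its chance to appear, and I can analyze the experiment as it stands.

I will compare final neutrophil and reticulocyte counts between conjugates, give confidence intervals, and show vehicle alongside. Then I will tabulate the myeloid and erythroid grades. If those agree too, I will report no detectable difference at this dose and schedule, and state how large a difference the intervals still allow. I see no need to request further dosing.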